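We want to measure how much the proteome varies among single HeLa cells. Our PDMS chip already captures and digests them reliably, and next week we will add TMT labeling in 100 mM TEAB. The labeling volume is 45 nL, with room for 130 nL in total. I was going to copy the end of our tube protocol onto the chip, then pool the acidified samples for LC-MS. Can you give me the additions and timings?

Single-cell reporter signals come from peptides that are tagged, quenched and acidified separately, then driven through channels into one pool. Your tube protocol could disrupt that transfer, because the customary hydroxylamine, followed by formic acid, can cause bubbling and darkening in PDMS. Quench with 15 nL of 200 mM Tris, pH 8, and shake for one hour. Then add 60 nL of 10% formic acid. Your TEAB can remain. This advice rests on limited qualitative evidence, so rehearse without cells and look for clear chambers after the acid.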